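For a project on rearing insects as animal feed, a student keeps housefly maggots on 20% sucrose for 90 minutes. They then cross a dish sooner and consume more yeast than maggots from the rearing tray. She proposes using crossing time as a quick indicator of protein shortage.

Does the yeast result validate her indicator? No. Syrup this strong can draw out water, so thirst could drive speed while protein need drives feeding.

What should she test? She should give treated maggots 15 minutes on water, then compare both behaviors with tray-fed maggots and maggots left on syrup, rinsing all only briefly. Whatever recovers without protein points to water balance.

What should she expect? Drosophila larvae drink about double after such treatment, and water normalizes their crawling. Houseflies may differ, so she must check drinking and recovery herself.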